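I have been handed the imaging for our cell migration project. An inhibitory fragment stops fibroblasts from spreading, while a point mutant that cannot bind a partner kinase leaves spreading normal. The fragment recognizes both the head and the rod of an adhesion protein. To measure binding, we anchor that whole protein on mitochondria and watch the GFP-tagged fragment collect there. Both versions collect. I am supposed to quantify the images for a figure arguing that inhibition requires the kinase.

What would make a mitochondrion turn green? Attachment to either the head or the rod might be enough, especially with so much bait packed on one surface. The mutant could have lost one attachment and still give these pictures, so measuring them more carefully will not settle the matter.

I need two more anchored baits, one missing the head site and one missing the rod site. I will image wild type and mutant against both, with the whole protein and an empty anchor alongside. I must use the very fragments that went into the spreading assay, since a smaller piece could respond differently to the mutation. For cells with similar expression, I will divide mitochondrial GFP intensity by cytoplasmic intensity.

Wild type has to be recruited to a shortened bait for that comparison to count. If the mutant matches it on both, the kinase explanation gains support. If the mutant falls to background on either, my legend will say that kinase binding and one adhesion-protein contact were lost together, and that inhibition may need either or both.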